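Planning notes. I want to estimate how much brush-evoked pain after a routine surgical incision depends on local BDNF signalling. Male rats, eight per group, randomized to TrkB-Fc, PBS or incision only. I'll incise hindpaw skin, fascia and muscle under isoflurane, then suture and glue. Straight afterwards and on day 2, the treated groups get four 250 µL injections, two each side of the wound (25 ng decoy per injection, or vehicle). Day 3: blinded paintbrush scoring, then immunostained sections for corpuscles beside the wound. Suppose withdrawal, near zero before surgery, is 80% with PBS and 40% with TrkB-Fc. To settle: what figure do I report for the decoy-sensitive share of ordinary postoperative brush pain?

Let's put the tempting sum on the board: 80 minus 40, divided by 80, gives 50%. For that to describe ordinary postoperative pain, the PBS rats have to be a fair stand-in for rats with just an incision.

So we add up what they receive. Four injections of 250 µL make 1 mL per session, given twice. A rat's whole hindpaw has a volume of roughly 1 to 2 mL, and a usual intraplantar injection is about 50 to 100 µL. We are forcing ten or more times that into a freshly closed foot, then repeating it the day before testing. Even with leakage, we should expect distension, strain on the wound and added inflammation, all of which can increase brush sensitivity and disturb the tissue we plan to section.

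Doesn't the vehicle control take care of that? It makes the comparison between injected groups fair, but both now have an incision plus an injection injury, and the decoy could be acting on either. Suppose incision alone gives 40%. The decoy might then have removed only the pain we added, or half of each component, and we couldn't tell which. Even an excess of 20 points from the injections would let the true share range from about a third to two thirds. At these volumes, an effect that large is quite plausible.

We therefore have no figure to report yet for ordinary postoperative pain. We can say that TrkB-Fc lowered withdrawal by 40 percentage points, or half, in incised paws given repeated large injections. Our next step is to compare PBS with the incision-only group, where I expect lower withdrawal. A close match would make 50% more defensible, while a gap cannot simply be subtracted away. Since we are still planning, let's deliver the same dose in roughly 20 to 50 µL total and confirm that vehicle matches incision alone before calculating the share.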